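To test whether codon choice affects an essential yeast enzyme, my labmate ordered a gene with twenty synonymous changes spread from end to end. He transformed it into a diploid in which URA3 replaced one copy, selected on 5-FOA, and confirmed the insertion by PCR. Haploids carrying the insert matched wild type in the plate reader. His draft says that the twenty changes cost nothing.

An allele integrating beside a wild-type homolog can lose some of its changes through recombination or repair and still displace the marker. Neither 5-FOA resistance nor his PCR reads those twenty codons, so the curves may describe a partly wild-type gene. He should sequence the whole gene from the assayed haploids, including several independent transformants, and claim only the changes present. If codons repeatedly revert, he should test the full allele under its native promoter on a centromeric plasmid in deletion haploids, resequence it, and use a matching wild-type plasmid as the control.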